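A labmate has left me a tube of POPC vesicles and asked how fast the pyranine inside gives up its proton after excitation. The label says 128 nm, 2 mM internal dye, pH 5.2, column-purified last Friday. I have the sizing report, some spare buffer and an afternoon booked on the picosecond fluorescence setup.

My first instinct is 9 ns⁻¹, given a roomy interior, neutral lipid and a very water-soluble dye. But that assumes the dye spreads evenly. Inner-leaflet lipids greatly outnumber it, and interaction with them is the likely reason to expect only about half that speed.

Friday's purification is too old to trust. Anything that has leaked would make the decay look more like water and seem to confirm my instinct. I'll run a new column immediately beforehand, keeping some untreated suspension and preparing free dye in the spare buffer for comparison.

I'll excite at 400 nm and watch 460 nm. For the opening decay, I'll include the instrument response and let k_PT range over 2–12 ns⁻¹ from an initial 5. The recombination tail gets its own analysis. If the fresh fraction looks bulk-like, I'll check the separation and leakage first.

My expectation is only loosely established, so the fit decides, and anisotropy can test the binding idea. I'll label the answer an effective rate for trapped dye and mention that surface kinetics would need a tethered derivative.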